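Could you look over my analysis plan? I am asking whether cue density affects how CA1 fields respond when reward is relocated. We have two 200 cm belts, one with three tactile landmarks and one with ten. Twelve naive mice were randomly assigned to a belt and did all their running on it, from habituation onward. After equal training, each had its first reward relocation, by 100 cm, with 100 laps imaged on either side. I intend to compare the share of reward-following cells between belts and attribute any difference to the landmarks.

Your plan is sound. Two-belt comparisons become ambiguous when the same animal learns the task on one belt and then meets the other. Its second map can be dominated by goal-referenced cells even after matched practice. That finding rests on little evidence and differs among labs, so you would need to test it locally before using a crossover design. Here, every mouse did all its running on its assigned belt, which makes both belts first environments.

Take the cells with reliable fields before and after relocation, and convert each peak displacement Δ to d = min(|Δ|, 200 − |Δ|). Set the window w where shifts in a fixed-reward session drop to chance. Count d ≤ w as space-referenced, d ≥ 100 − w as goal-referenced, and the remainder as intermediate. Random remapping would place 2w/200 in each referenced class.

Compare the three fractions between groups, using one set of values per mouse, and confirm with population vector correlations in belt and reward coordinates. You can read a reliable difference as an effect of the landmarks.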